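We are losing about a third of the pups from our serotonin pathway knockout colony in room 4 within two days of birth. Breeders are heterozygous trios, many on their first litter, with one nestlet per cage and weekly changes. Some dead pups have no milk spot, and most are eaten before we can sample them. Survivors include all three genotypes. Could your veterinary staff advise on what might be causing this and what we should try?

The likeliest cause is poor early nursing by first-time mothers, made worse by sparse nesting and competition between litters in trios. A genotype effect is also possible, since some serotonin pathway knockouts impair pup survival, and surviving homozygotes don't exclude partial loss.

We suggest these changes together:

- Provide 8 to 10 g of nesting material, such as crinkle paper plus a nestlet, and a shelter to prevent chilling.
- Breed in pairs or separate pregnant females several days before birth, since older pups outcompete newborns.
- Change cages a few days before delivery, then leave them for five to seven days unless wet. Transfer the old nest at the next change.
- Feed breeder diet, and judge dams on their second litter.

Count pups through the cage wall each morning, look for milk spots and collect any remains, as scraps can be genotyped. Also tally your existing weaning records. Homozygotes well below 25% among about 100 pups suggest a genetic contribution, while normal ratios with mostly first-litter losses point to mothering. If other room 4 colonies are affected, we should check temperature, lighting and vibration.

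Contact us the same day about cold, scattered or unfed pups, or an unwell dam. If losses persist through second litters, the next steps are fostering to experienced CD-1 dams and necropsy of fresh, refrigerated pups.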